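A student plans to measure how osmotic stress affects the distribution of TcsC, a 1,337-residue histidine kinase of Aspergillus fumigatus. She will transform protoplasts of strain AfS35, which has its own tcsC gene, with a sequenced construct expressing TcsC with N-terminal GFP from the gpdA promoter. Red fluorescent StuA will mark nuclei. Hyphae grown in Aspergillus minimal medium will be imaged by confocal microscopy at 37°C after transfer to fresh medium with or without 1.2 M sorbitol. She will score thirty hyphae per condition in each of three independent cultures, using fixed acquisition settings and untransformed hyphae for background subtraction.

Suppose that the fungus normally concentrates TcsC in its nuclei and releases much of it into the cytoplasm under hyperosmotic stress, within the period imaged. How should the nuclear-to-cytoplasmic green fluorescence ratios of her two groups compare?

The images follow a GFP fusion, so the tag could mislead if it prevented TcsC from folding or responding to stress. However, GFP folds independently and is attached at the end of a large protein, far along the sequence from the C-terminal kinase and receiver domains. TcsC is also soluble, with no N-terminal secretion signal to mask. Nothing here gives a particular reason to expect the fusion to fail.

The nuclear-to-cytoplasmic ratio should therefore be lower with sorbitol. Control hyphae should show green fluorescence concentrated in the StuA-marked nuclei, giving ratios well above one. In stressed hyphae, the nuclei should dim and the cytoplasm brighten, bringing the ratio towards one.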